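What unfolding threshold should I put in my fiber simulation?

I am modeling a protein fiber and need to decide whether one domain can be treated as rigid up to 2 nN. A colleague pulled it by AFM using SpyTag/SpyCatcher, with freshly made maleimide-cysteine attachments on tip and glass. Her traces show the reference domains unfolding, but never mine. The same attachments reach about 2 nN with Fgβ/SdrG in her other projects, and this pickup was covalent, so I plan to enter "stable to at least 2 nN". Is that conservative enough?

That entry could credit the domain with surviving a force it never felt, making your simulated fiber too rigid at high load.

The 2 nN reach probably belongs to anchors strengthened by use. Reversible pickup loads them repeatedly, promoting hydrolysis of the maleimide adduct's ring. Covalent pickup breaks the tether on its first pull, when the rings are mostly closed and weaker, so it can top out lower. The evidence for this is limited, but her traces will tell you the actual reach.

Select single tethers with the full reference fingerprint and read off their detachment forces. Calculate each loading rate as retraction speed times the final slope of force against piezo displacement. Report the median and upper percentiles at comparable rates, and treat the domain as rigid only over the forces and timescales sampled. Above that range, vary the threshold and see whether your predictions change.

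If they do, ask for a run with Fgβ/SdrG, or with both anchors pre-hydrolyzed after checking that the protein tolerates the treatment.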